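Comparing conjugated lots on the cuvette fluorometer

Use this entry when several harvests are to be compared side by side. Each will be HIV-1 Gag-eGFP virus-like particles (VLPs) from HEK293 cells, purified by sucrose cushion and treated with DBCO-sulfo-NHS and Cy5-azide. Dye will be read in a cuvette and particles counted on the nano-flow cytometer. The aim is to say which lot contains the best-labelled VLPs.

1. Record dye divided by count as a whole-population average. In these lots, a minority of extracellular vesicles captures most of the Cy5, and few VLPs carry a detectable amount. A cuvette sums both populations, so brightness cannot rank VLP labelling.
2. Subtract GFP-positive counts from total counts. This estimates each lot's vesicles.
3. Purify vesicles from cells given a noncoding plasmid and match them to each lot's vesicle concentration, so that the reactions are comparable.
4. Label lots and mocks identically in triplicate. Include tubes without DBCO to measure background retention.
5. Pellet through 30% sucrose, recount, read against Cy5 standards and subtract background. This corrects for free dye and particle losses.
6. Divide each lot's dye by its vesicle count. Expect roughly the mock's value, showing that vesicles are enough to explain the reading.
7. Image both colours at super-resolution, because this locates the dye. Peaks over 200 nm apart belong to separate particles.
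8. Compare lots by the percentage of GFP particles bearing Cy5, expecting around 5%, and enter that percentage under "VLP labelling".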